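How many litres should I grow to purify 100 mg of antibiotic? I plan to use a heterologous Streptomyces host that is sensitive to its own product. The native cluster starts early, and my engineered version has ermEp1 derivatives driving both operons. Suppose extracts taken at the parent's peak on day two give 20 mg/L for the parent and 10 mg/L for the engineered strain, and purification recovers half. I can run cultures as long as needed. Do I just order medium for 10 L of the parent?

Each of those titres is one point on a production curve, taken on a day chosen to suit the parent. Swapping in ermEp1 derivatives can delay production and keep it going for days after the parent peaks, so your lower figure could come from a culture that has barely started. This is known from a few pamamycin-producing S. albus clones, and its cause is unresolved. For your compound it is a risk to check before ordering.

Start three flasks of each strain from matched inocula. Measure product and biomass at inoculation, at about 18 h, and at every 12 h mark through 96 h. Carry on with any flask that is still climbing. If the timing differs in either direction, the first thing to try is a separate harvest for each strain.

Then calculate volume as target mass divided by the product of harvest titre and fractional recovery. Your 10 L is correct for the parent, but the engineered strain might need less. Order the medium once you have both curves.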